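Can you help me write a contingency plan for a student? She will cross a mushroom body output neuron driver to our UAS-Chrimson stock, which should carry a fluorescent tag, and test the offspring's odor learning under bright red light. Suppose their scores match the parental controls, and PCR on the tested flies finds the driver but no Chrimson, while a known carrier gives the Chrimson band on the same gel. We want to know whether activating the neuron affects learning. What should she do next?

The missing Chrimson band settles her next move. A null under bright light would ordinarily call for more doses, because in some mushroom body output neurons an effect on learning is detectable at a low dose and not at the highest. That reasoning requires an opsin for the light to act on. These flies would have none, so their matching the controls is expected, and no intensity could test the neuron through Chrimson. She should troubleshoot the cross in the ordinary way.

1. Record the run as a genotype failure. It provides no evidence for or against a role for the neuron and should stay out of any pooled analysis of activation.

2. Genotype several individuals from the Chrimson stock, alongside a known carrier and a negative control. This shows whether the stock lacks the transgene or contains a mixture of carriers and noncarriers.

3. If the stock is sound, review the vial labels, the collection of virgins and the markers used to sort offspring. A previously mated female or a misread balancer can produce the wrong experimental flies.

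4. Replace the stock if necessary, then set up a new cross from verified parents. Start the parental control crosses at the same time, so that age and rearing match.

5. Confirm the driver and opsin in a sample of the new offspring, and image a few brains for the tag. PCR shows that the transgene is present, while imaging shows that it is expressed in the intended cells.

6. Rear the flies for behavior with your normal retinal feeding and protection from light.

The choice of light doses becomes relevant once she has flies that express Chrimson and is ready to draw a conclusion about the neuron. For the batch you describe, she should skip further behavioral testing and remake the cross.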